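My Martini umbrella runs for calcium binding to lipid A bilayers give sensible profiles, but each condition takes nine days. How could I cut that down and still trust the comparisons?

I would first cut the sampling you don't need, using a finished condition as the benchmark. Rebuild its profile from the first quarter and first half of each window, after discarding equilibration, and do the same for a second condition. If the difference between them stays within about 2 kJ/mol of the full result, or well below the effect you care about, use the shorter length. Check separate time blocks too, because cumulative estimates can look deceptively steady.

Next, put the effort where the ion binds. Keep spacing near 0.1 nm with about 1000 kJ/mol/nm² around the phosphates, but try 0.2 nm with 200 to 300 kJ/mol/nm² in water, checking the overlap. Bulk windows often need only tens of nanoseconds. Stop about 1 nm into the plateau, and drop any windows in the hydrocarbon core.

If the windows currently run in sequence, submitting them as a job array will be the biggest gain, since small Martini systems run more efficiently as many modest jobs. Equilibrate each bilayer once for several microseconds and seed windows from it, so you don't pay repeatedly for slow lipid A relaxation. Use a 20 fs step if stable, and trim surplus water while preserving the plateau.

If the bound windows remain slow, replica exchange between windows can help. If you only need a ranking, calcium density profiles from unbiased runs may suffice, provided you see many binding and unbinding events.

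Keep patch size, salt, electrostatics and the bulk reference consistent across conditions, and take errors from three shorter independent repeats. In Martini 2, depleting calcium can freeze LPS headgroups and mimic convergence, especially with polymyxin present. Lipid A alone may differ, but if your conditions deplete calcium, check each window for sharp spots in time-averaged water maps and reduced phosphate fluctuations, and compare only mobile ranges. Martini treats calcium crudely, so confirm any small but decisive difference atomistically or experimentally.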